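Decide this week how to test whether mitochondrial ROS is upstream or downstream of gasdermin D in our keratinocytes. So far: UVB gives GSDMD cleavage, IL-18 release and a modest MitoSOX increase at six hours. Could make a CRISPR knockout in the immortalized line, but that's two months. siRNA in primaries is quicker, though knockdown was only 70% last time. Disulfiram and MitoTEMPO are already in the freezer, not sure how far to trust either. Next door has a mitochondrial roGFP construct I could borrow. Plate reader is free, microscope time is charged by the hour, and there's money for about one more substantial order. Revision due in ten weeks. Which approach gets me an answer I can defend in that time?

I'd use siRNA in primaries, spending the order on two GSDMD duplexes and a nontargeting control (20 nM, UVB 72 hours later, three donors). A 70% knockdown should suffice if propidium iodide uptake falls. Lower MitoSOX would then put ROS downstream.

Lysis of control cells could hide that difference, so compare with and without 5 mM glycine, from an hour before UVB through reading. It limits rupture while leaving GSDMD pores active. Confirm that it equalizes LDH release in your keratinocytes, and count cells, since it won't prevent apoptosis or detachment.

In parallel, I'd test MitoTEMPO at 10 to 100 µM, confirming that it lowers ROS. Less GSDMD cleavage would put ROS upstream, and effects both ways would suggest feedback.

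I'd run plate reader time courses over eight hours, then pay for two roGFP imaging sessions to see whether oxidation precedes permeabilization, which also helps if knockdown disappoints. CRISPR leaves no slack, and disulfiram is too nonspecific to carry the argument.

That gives you two weeks for pilots, five for experiments and three for repeats and writing.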